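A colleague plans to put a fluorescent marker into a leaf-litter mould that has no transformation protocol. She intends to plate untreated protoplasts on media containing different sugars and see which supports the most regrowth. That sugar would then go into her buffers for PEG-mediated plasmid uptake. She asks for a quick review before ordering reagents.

Choose the sugar by counting transformants. Regrowth can point the wrong way: *Ilyonectria vredehoekensis* regenerates best on sucrose, yet 200 g/L mannitol buffer gives it tens of times more transformants than that weight of sucrose or sorbitol. Her mould may have another preference.

She should divide one protoplast batch among the three sugars at equal molarity, make 40% PEG4000 in each buffer, and include a no-DNA control. Each mixture should go onto both mannitol and sucrose selection media. I recommend ordering all three and keeping the combination that yields the most transformants.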